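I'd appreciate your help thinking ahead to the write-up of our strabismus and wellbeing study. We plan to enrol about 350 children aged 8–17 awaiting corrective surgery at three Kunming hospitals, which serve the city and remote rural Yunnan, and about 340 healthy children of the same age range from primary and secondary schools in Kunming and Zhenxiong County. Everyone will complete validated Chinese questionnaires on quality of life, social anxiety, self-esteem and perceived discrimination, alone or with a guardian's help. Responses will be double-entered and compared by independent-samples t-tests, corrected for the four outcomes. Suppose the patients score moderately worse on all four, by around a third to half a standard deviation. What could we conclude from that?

My first thought is how firmly differences of that size would be measured. With about 345 children per group, the 95% interval is roughly 0.15 standard deviations either way, so a third to a half would comfortably survive correction for four outcomes. Clustering within schools would widen that, but probably not erase it.

I do wonder whether hospital and school recruitment could produce groups with different family backgrounds. Income, rural residence and parental education can all affect wellbeing. However, both groups span the same ages and draw on urban and rural Yunnan. If a background factor correlates with wellbeing at roughly 0.2 to 0.3, the groups would need to differ on it by more than a full standard deviation to explain the gap. Even a 20-percentage-point excess of rural children, with a rural disadvantage of half a standard deviation, would contribute only 0.1. Several imbalances could add up, so I would report adjusted estimates where those details are available, but I expect them to alter the size modestly and leave the finding intact.

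I also consider what awaiting surgery means. Children most troubled by their eyes may be likelier to seek an operation, and its approach may add some worry. Temporary nerves seem a weak explanation for lower self-esteem and greater perceived discrimination, though. Selection for surgery mainly limits whom the result describes, since milder cases in the community may fare better.

I would conclude that children awaiting strabismus surgery at these hospitals have moderately poorer quality of life and self-esteem, and greater social anxiety and perceived discrimination, than healthy schoolchildren from the region. That is a credible association, consistent with the social burden of visible misalignment, and it supports offering psychosocial assessment alongside surgical care. The comparison alone does not establish causation or show that surgery will close the gap.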